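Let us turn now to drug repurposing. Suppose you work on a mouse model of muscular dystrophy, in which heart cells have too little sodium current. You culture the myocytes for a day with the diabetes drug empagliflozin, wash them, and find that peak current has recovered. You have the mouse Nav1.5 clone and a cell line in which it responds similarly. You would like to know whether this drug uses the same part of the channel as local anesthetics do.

Most of you would mutate the famous phenylalanine, F1760 in human numbering. But it earned its fame through acute block, and you are studying a slow, chaperone-like effect. Begin with Y1767A, aligning the sequences to find the mouse position.

Why? Replacing that tyrosine removes enhancement by both empagliflozin and mexiletine. Replacing the phenylalanine leaves mexiletine's enhancement standing and gives an ambiguous answer for empagliflozin. The proposed explanation is that, in closed or inactivated channels, the tyrosine faces a side opening between domains I and IV, where drugs can contact it. That picture comes from modeling, and the mutant evidence is thin, so your clone needs its own test.

Give half of each transfection drug and half vehicle for 24 hours, including wild type. After washout, record from about −140 mV in roughly 15 mM sodium, verifying full availability. Then ask whether the treated-to-vehicle current density ratio falls toward one in the mutant, using an interaction test with cells nested in transfections. To claim that trafficking changed, you must also examine it separately, for example by membrane staining.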